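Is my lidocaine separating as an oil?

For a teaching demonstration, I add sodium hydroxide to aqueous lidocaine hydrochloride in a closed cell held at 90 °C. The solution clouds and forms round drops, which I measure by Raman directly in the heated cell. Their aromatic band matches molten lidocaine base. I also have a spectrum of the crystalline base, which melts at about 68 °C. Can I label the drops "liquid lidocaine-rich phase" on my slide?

A quick assignment from one band can mislabel crystals as liquid when drops form below the drug's melting point. Under those conditions, they may solidify into a polymorph missing from your references, keeping both their shape and a band at the melt position. You would then need a separate test for crystalline order.

Your cell, though, is at 90 °C, more than 20 degrees above the melting point of the stable crystalline base, and you measure without cooling. Liquid is the expected state there. Metastable forms would melt lower still, and water dissolved in the drops also lowers the melting point. Hidden crystallization is therefore not a realistic explanation, and your label is fine.

Finish the identification as usual. Focus within a drop, subtract the aqueous background and display the spectrum over that of the molten base, ideally recorded at the same temperature. Note the pH, and put "at 90 °C" on the slide, because the drops may crystallize once the cell cools. You need no additional measurement to call them liquid.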